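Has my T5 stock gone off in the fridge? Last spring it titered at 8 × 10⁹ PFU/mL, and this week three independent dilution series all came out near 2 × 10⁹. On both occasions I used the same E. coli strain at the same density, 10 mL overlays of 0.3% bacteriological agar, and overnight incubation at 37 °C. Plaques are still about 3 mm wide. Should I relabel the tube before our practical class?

Yes, relabel it. An overlay can make a good stock look weak when the gel is too stiff, as can happen with 0.5–0.75% agar or when agarose replaces agar at the same low percentage. Plaques then tend to be both smaller and fewer. You used 0.3% ordinary agar both times, however, and your plaques have kept their size, so gel stiffness does not explain this drop. Read it as a roughly fourfold loss of infective phage, and calculate the class dilutions from 2 × 10⁹ PFU/mL.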